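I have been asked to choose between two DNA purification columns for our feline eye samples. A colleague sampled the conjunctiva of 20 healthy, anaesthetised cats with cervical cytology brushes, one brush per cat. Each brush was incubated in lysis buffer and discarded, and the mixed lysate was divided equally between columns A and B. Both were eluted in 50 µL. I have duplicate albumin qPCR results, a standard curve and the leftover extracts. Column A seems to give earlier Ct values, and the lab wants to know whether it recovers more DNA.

The brushes make me pause. On healthy feline conjunctiva, a small flocked swab can deliver roughly five times as much host DNA as a cervical brush. Scraping is only part of the job, since a device must also reach the mucosa, hold the cells and release them. If the columns had received material from different devices, I could easily credit a column with a difference made at collection.

Here, though, each pair came from one mixed lysate, divided after the brush was gone. Whatever the brush collected or failed to release, both columns received the same input. The device cannot explain a gap between them, so the ordinary paired analysis is right.

1. I will check that the duplicates agree, the negative controls are clean and the values lie within the standard curve.
2. I will obtain the efficiency from the slope of Ct against log10 input, using E = 10^(−1/slope) − 1.
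3. I will dilute a few extracts from each column tenfold. Ct should rise by about 3.3 cycles, and a much smaller rise would suggest inhibitors.
4. For each cat, I will average the duplicates and calculate ΔCt as column B minus column A. Pairing removes the variation in how much each brush picked up.
5. I will plot those differences and, if they look reasonably normal, run a paired t-test.
6. I will calculate the A-to-B yield ratio as (1 + E)^(mean ΔCt), converting the 95% confidence limits in the same way.

If the dilution checks pass and the whole interval lies above one, I will report that column A recovers more amplifiable DNA from these lysates. If it includes one, I will report that the data do not establish a winner. I can answer this question without sampling any more cats.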